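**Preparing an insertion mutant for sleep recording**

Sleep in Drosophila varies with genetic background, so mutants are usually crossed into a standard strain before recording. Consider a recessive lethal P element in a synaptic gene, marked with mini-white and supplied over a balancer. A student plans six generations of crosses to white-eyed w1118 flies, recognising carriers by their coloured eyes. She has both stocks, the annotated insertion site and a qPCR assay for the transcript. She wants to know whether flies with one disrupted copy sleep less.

Her most important task is to isolate and genotype every eye shade before choosing a line. A stock can hide a second insertion on the same chromosome. The balancer holds the pair together, but recombination in unbalanced females separates them. Because pigmentation depends on insertion site and copy number, the intended allele may then give the paler eye, and breeding from the reddest flies can discard it. Pooling shades produces a mixture. Testing lethality is no safeguard, since each insertion may kill homozygotes.

The procedure has six steps.

1. Design a junction PCR, with one primer in the transposon and one in the flanking gene. Accompany it with a reaction internal to the transposon and a genomic control, and include both parental strains.
2. In each generation, compare eyes among flies matched for age and sex.
3. Whenever shades differ, found a separate line from each, including the faintest. Let the founders breed, then genotype them.
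4. Choose lines that give the junction product. An internal product without it indicates an insertion elsewhere. If no line gives the junction, return to the original stock.
5. Because a junction-positive fly may still hold both insertions, continue crossing until carriers produce only one pigmented shade. Genotype the finished line again.
6. Measure transcript and sleep in heterozygotes and their wild-type siblings, retaining any second-insertion line as a further control.

Expression cannot replace genotyping. A wrong line may differ from wild type and even have more target mRNA, while a true heterozygote may lose only about a quarter. Since ΔΔCt = −log2(expression ratio), that loss is about 0.4 cycles and needs good biological replication.

The evidence for this problem is narrow. Its frequency is unknown, and pale eyes are not always the correct ones. Excluding tightly linked or similarly coloured insertions requires copy-number measurement or insertion mapping.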